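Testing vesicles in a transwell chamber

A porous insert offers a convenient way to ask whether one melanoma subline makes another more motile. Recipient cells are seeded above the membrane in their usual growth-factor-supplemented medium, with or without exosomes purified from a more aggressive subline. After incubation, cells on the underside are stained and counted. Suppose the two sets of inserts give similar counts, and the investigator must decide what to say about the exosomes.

Calling the exosomes inactive would confuse a lack of extra movement with a lack of activity. The recipients release exosomes themselves and are bathed in growth factors, so they may have no room to respond further. Make that room by lowering their secretion, then ask whether donor material replaces what was lost. This belongs in the first experiment.

1. Titrate GW4869, a neutral sphingomyelinase inhibitor, in the recipient line. Try 10–20 µM, but accept only a dose that preserves viability for the entire exposure, because dying cells also fail to cross membranes.

2. Verify that vesicle release per cell drops. Other biogenesis routes persist, so expect a third or more to remain. If no tolerated dose lowers release, the design cannot answer the question.

3. Prepare four groups with equal DMSO: vehicle with plain liposomes (A), vehicle with donor exosomes (B), inhibitor with liposomes (C), and inhibitor with donor exosomes (D).

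4. Begin with 10 µg/mL of exosomal protein from untreated donors. Add it at plating, renew it every 48 hours in longer assays, and keep the inhibitor present.

5. Express crossings relative to cells seeded. The main result is rescue, D − C. Simple addition is B − A, and inhibition is A − C. Where inhibition is clear, the fraction rescued is (D − C)/(A − C). Test (D − C) − (B − A) across independent experiments to see whether suppression exposed a response.

Rescue alone shows that donor exosomes support movement in depleted recipients. To learn whether the donor is special, add back an equal amount of recipient exosomes. A mock isolate from cell-free medium, a proliferation assay and reduced growth factors are sensible further checks. Since GW4869 alters ceramide metabolism, confirm with RAB27A knockdown, especially if rescue fails. The evidence for this approach is narrow and saturation is unproven, so rely on these controls in your own cells.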